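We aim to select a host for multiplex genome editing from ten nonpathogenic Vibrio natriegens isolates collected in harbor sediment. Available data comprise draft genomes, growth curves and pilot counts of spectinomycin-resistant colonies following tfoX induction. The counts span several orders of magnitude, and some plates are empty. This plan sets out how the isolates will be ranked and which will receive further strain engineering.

The primary comparison will be tfoX-qstR against tfoX within each isolate, completed before any ranking or dns deletion. The pilot cannot settle the ranking, because comEA, comEC and comM require QstR, whose control varies even within a species. A capable host could therefore score 100-fold too low.

1. Each isolate and an efficient reference strain will carry, separately, empty vector, inducible tfoX, and an inducible operon of tfoX followed by qstR. Independent cultures will each receive 300 ng of donor bearing 3 kb arms matched to the recipient.

2. Frequency will equal resistant colonies divided by viable cells, and replicates will be analyzed as logarithms. Zeros will be shown as less than the reciprocal of the viable cells screened. Rare colonies will be verified by PCR.

3. Responses will be grouped by baseline. Weak but verified transformers are the main candidates, and a substantial increase will be taken as indirect evidence of insufficient QstR. Efficient isolates should change little, and negative ones may stay undetectable.

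4. Isolates that remain weak will be assayed at high density with a LuxR-responsive fluorescent reporter. Only those with low signal will proceed to luxO deletion, as no benefit is expected where quorum sensing works. Mutants will be reassessed for signal, transformation, growth and production.

5. Unresolved isolates will have competence transcripts measured with and without inducer, because a complete gene set does not establish expression. Widespread failure to induce will lead to exclusion. Normal induction will prompt an examination of donor degradation by Dns.

6. Finalists will be tested under their best condition for the fraction of selected colonies carrying a second, unselected edit. Single-marker frequency alone will not qualify a host.

Both rescue strategies have a narrow evidence base, and neither is known to outperform dns deletion. Selection will rest on gains measured in these isolates.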